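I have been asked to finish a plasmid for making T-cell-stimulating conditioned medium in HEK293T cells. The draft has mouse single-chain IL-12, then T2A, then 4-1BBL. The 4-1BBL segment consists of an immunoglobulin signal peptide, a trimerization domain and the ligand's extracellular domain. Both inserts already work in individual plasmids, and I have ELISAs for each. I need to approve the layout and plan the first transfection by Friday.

A hasty review would see IL-12 ahead of 4-1BBL and send this back for an unnecessary rebuild. That arrangement is a real concern with the full-length ligand. A type II membrane protein placed after a secreted protein and 2A can lose almost all surface display while the cytokine looks fine, and in that case I would put the ligand first. The suspected cause, still unproven, is faulty insertion of a protein whose N-terminus has to stay in the cytosol.

This ligand, though, has a cleavable signal peptide and contains neither the cytosolic tail nor the signal anchor. Both products are secreted, so there is no type II insertion to disrupt. I can choose the order on the usual grounds of where the extra residues will land. T2A leaves roughly twenty on the first protein, and keeping the ligand last preserves its receptor-binding C-terminus. The draft stands, and my plan is as follows.

1. I will put IL-12 directly after the Kozak sequence, keeping the p40 signal peptide and omitting both the p35 signal peptide and the stop codon.
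2. I will follow it in frame with T2A and the soluble ligand, which keeps its own signal peptide and carries the final stop. The proline left by T2A should depart with that signal peptide.
3. After sequencing the plasmid, I will transfect it in parallel with the two individual plasmids combined, at the same total DNA mass, and include an empty-vector well.
4. I will collect medium at around 48 hours and run both ELISAs, since the presence of one product does not establish the presence of the other.
5. I will test the medium on anti-CD3-stimulated splenocytes and measure IFNγ. If the response is poor, I will blot for unseparated product.

I am approving the layout as drawn.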